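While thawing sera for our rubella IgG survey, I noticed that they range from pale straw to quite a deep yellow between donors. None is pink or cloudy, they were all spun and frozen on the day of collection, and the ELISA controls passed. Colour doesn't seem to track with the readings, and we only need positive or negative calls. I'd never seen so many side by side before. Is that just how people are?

Yes, that's just how people are. Normal serum runs from pale straw to deep yellow, and the range is striking when you first see a few racks together. The colour comes mostly from bilirubin, which varies between people and rises with fasting, and from carotenoids in the diet. At ordinary levels, neither troubles a rubella IgG ELISA, because the serum is diluted and then washed away before the plate is read.

Your samples were handled promptly, none looks haemolysed or lipaemic, and the controls passed, so there is no reason to exclude or repeat any on colour. Carry on and make your calls using the kit's cutoffs, including its usual rule for equivocal results.

Do mix each tube gently once it has fully thawed. Serum separates as it freezes and thaws, which can leave a darker, protein-rich layer at the bottom.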